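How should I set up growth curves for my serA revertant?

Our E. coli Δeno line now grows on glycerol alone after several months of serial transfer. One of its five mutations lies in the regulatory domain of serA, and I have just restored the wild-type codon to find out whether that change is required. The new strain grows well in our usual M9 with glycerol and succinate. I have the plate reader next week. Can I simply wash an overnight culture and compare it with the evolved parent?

Change the overnight medium first. Your revertant keeps its other adaptations, and many different serA mutations can relieve feedback inhibition. With glycerol present, such suppressors can multiply even though succinate lets everyone grow. Washing keeps those cells, so a required mutation can look unnecessary.

Use M9 with xylose and 40 mM succinate, since xylose feeds the same side of the block by another route. Try 5 to 10 mM xylose as a starting guess. Support for this swap comes from one background, so compare both media yourself.

Streak on glycerol-free plates and start about eight precultures from separate verified colonies, treating the parent identically. Wash three times in carbon-free M9 (6,000 × g, three minutes). Inoculate at OD600 0.01 into M9 with 20 mM glycerol, including succinate-supplemented viability wells. Plot each culture separately for at least five days.

Viable revertants that stay flat beside a growing parent support necessity. Scattered lags suggest suppressors, so sequence all of serA from anything that grows. Uniform growth without new mutations suggests the allele is dispensable.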